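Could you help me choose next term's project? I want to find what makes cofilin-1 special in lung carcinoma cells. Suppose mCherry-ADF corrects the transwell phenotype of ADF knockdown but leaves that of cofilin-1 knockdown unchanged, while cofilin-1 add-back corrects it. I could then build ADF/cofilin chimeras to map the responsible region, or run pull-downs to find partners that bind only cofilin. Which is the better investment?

Most people would take the successful ADF rescue as proof of a sound construct and start mapping, but it shows only that the fusion manages one job at one dose. Both projects need a difference between the native proteins, and you would not yet have shown one. In rat tumor cultures, an ADF fusion can behave just like this while untagged ADF does replace cofilin-1 in migration. Your line could do the same.

Spend one construct on finding out. Repeat the cofilin-1 transwells with knockdown-resistant, untagged ADF next to mCherry-ADF, keeping nondepleted, unrescued and cofilin add-back groups. Measure both ADF forms on an anti-ADF immunoblot, and confirm that the untagged one corrects ADF depletion.

If it replaces cofilin-1, shelve both projects for this readout, because ADF can do the job at that dose. If it fails despite good expression and self-rescue, while cofilin-1 works, start with the chimeras, which test your phenotype directly, and build them without tags.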